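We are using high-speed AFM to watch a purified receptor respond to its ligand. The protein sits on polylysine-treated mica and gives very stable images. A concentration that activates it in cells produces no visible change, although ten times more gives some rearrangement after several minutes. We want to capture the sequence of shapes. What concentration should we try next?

Return to the lower concentration and loosen the attachment. Polylysine can make a working receptor look sluggish, and extra ligand would leave that problem in place.

Treat freshly cleaved, uncoated mica with 1 M KCl in 10 mM Tris-HCl, pH 8.0, for 30 minutes, exchange into imaging buffer, and adsorb your protein. Expect movement. Find the particles in each frame, then align and average roughly ten at each delay after ligand arrival. Support for this approach comes from P2X4, so compare surfaces under identical conditions and keep the weakest attachment that permits imaging.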